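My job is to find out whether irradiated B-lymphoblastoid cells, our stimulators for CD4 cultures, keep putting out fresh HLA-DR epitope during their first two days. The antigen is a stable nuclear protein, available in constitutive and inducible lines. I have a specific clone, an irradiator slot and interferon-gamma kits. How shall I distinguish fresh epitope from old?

Switching the antigen on after irradiation is tempting, but that asks about a short window using a source that starts empty. Wherever output depends on gradual accumulation, an early blank says little about capacity. Here even healthy cells may need 36 to 48 hours to become recognisable, so I could wrongly blame irradiation for the silence.

Better to clear cells that are already stocked. Class II epitopes can be stripped along with class I, and the cells can present again, using 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1.

I'll treat irradiated and unirradiated constitutive cells, neutralise, wash and reculture, keeping unstripped partners for both. Tolerance after irradiation is unknown, so I'll check viability and peptide-pulsed stimulation. I'll fix samples from zero to 48 hours, and count recovery as fresh supply only if recognition starts near background.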